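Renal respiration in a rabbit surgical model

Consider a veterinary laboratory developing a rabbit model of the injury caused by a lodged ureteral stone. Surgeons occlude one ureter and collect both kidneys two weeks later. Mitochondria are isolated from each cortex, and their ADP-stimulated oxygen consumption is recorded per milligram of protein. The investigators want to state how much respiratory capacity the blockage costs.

That estimate requires sham-operated rabbits, sampled and assayed alongside the others. The draining kidney carries extra load and shares the circulation, so it may deteriorate too:

Blocked − draining = (blocked − sham) − (draining − sham).

If both kidneys lost half their capacity, the difference between them would be zero. Estimate all three contrasts with confidence intervals, pairing within rabbits, and report blocked minus sham as the effect. Impairment on both sides can occur in mice, but its extent in rabbits must be checked through the draining-minus-sham contrast.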